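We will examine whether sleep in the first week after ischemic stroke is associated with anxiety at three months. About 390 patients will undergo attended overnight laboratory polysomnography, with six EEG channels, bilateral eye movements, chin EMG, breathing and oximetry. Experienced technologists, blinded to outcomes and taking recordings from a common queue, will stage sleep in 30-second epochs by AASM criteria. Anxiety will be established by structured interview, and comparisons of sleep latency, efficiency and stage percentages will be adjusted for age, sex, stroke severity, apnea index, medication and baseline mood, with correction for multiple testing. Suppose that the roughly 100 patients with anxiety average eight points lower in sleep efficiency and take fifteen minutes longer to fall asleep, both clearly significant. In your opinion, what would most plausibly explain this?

I first wonder whether the scoring could create this gap. Technologists do disagree, especially about where drowsy wakefulness becomes N1, which affects both latency and efficiency. But their habits only bias the comparison if they fall unevenly on the two groups, and a common queue with blinding gives no route for that beyond chance. Eight points of efficiency is about 38 minutes of an eight-hour recording. Even if two scorers differed by a generous five points, and one group got ten percentage points more of its records from the stricter scorer, the bias would be only half a point. Stroke-related EEG slowing could mislead all scorers alike, but it would have to be concentrated in the future anxiety group at equal stroke severity, which seems unlikely on this scale.

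Next I ask whether the laboratory affects both groups equally. Everyone gets the same wires and unfamiliar bed, but anxiety-prone people may react more, so the first-night effect need not cancel. It could plausibly contribute some of the gap, especially in latency. To explain all of it, the extra reaction would have to cost over half an hour of sleep after adjustment for baseline mood, which seems a lot. Any such contribution would also be real wakefulness that precedes the anxiety assessment, so it limits extrapolation to home sleep while leaving the association intact.

I think the most plausible explanation is that patients who are anxious at three months really did sleep worse in the first week, probably reflecting hyperarousal that both disturbs sleep and predisposes to anxiety. Some of that tendency may predate the stroke, since a baseline mood score captures it imperfectly. I would report longer latency and lower efficiency as early markers of later anxiety, independent of the measured covariates, while leaving open whether poor sleep itself causes it.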